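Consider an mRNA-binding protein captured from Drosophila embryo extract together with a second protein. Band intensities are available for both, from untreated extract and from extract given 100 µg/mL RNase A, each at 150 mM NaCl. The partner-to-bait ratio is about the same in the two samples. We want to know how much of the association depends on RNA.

Let P be partner per bait held through protein, B that held through RNA, and f the fraction of bridges cut. The untreated ratio is P + B, and the treated ratio is P + (1 − f)B. Their quotient, retention, is therefore 1 − fB/(P + B).

Retention approaches one whenever B or f approaches zero, and compact particles can make f tiny. To raise f, also digest at 450 and 600 mM NaCl. Because salt can itself change P and B, each concentration needs its own undigested denominator, with partner still detectable. Falling retention then reveals previously sheltered bridges.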